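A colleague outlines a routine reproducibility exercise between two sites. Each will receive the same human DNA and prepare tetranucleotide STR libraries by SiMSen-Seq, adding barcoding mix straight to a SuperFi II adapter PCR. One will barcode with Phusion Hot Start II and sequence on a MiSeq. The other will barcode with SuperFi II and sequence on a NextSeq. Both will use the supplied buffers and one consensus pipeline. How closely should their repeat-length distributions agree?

Expect matching main alleles, but about twice the n−1 stutter at the NextSeq site. The barcoding systems produce that difference before either instrument is loaded, even though both enzymes have proofreading and a DNA-binding domain. The shared consensus pipeline will cut stutter about threefold while leaving the gap on average.

I recommend that both sites adopt the full Phusion barcoding package, including buffer and cycling, and retain the same adapter mix. Have each measure raw stutter, consensus stutter and STR read fraction on the shared DNA, and assess reproducibility from those matched libraries.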